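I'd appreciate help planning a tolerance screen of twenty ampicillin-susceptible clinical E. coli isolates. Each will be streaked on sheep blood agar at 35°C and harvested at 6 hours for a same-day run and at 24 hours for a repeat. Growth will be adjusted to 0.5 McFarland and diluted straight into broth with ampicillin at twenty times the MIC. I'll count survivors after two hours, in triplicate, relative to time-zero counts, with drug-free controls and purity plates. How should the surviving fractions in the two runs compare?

Ampicillin kills cells that are actively building wall, so their state on entering the drug matters. At 6 hours, much of the plate growth is still dividing and will start dying promptly. At 24 hours, many cells are in stationary phase, and more are slow to resume growth. Diluting them straight into ampicillin lets that lag protect them for part of a two-hour exposure, or all of it for the slowest cells.

Harvest age is unlikely to shift the MIC enough to matter at twentyfold excess, and your time-zero counts correct for differences in viable cells at equal turbidity. Neither the excess drug nor that correction removes protection by lag, however, and all your triplicates will share it. For a true repeat, use the same harvest age, or regrow both inocula to exponential phase under identical conditions.

As planned, expect higher surviving fractions from the 24-hour harvest for most isolates, plausibly by roughly tenfold or more, which could make the same isolate look tolerant in only that run.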